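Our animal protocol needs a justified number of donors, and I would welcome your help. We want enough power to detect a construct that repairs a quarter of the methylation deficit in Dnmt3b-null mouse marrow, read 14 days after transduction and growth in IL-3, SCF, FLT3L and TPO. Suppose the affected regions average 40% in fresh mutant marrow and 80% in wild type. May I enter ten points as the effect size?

Entering ten points would leave you short of mice. Dnmt3b-null cells regain methylation over those two weeks with empty vector alone, so the deficit left to repair is smaller than forty points. Counting that background as rescue would make even an inactive construct look partly effective.

Give every donor an identically cultured empty-vector arm, sorted on the same day, and define the effect as construct minus empty vector. Measure several affected regions in day-14 empty-vector cells, subtract their mean from fresh wild type, and enter a quarter of that gap in your power calculation.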